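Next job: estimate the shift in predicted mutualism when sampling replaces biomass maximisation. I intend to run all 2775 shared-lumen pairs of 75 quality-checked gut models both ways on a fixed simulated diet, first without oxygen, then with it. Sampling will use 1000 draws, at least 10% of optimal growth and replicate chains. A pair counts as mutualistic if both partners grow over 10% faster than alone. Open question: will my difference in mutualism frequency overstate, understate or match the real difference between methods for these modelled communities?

The obvious reading is that the measured difference will match the real one. The same 2775 pairs go through both methods with the same classification threshold, each compared with its corresponding growth alone. Since every pair is included, there is no error from choosing a subset of these communities.

Could the diet be producing the shift? Nutrient supply certainly affects mutualism, since a rich medium can make cross-feeding unnecessary and a sparse one can make it essential. To be mistaken for a method effect, however, the nutrients would have to differ between the maximisation and sampling runs. Here the diet is fixed, and the methods are compared within each oxygen condition. Any pair that changes category does so with identical nutrients available. Another diet might give a larger or smaller shift, but that would be a different quantity from the one I am estimating.

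The 10% growth floor is part of the sampling method being evaluated. Using 1000 draws leaves some numerical uncertainty for pairs near the mutualism threshold, and agreement between replicate chains will show how much.

I will subtract the mutualistic fraction under maximisation from that under sampling and report it in percentage points, separately with and without oxygen. The straightforward reading holds: my estimate should match the real difference between methods for these communities on this diet, within sampling error.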